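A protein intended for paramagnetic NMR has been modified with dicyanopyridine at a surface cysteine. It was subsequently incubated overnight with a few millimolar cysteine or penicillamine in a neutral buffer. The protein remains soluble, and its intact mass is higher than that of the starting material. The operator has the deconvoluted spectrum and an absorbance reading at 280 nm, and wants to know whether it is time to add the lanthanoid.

Calling the sample ready would probably mistake an intermediate for the complete binding site. Both nitriles must react, and conditions borrowed from other cyanopyridine ligations fall well short. With dilute cysteine, expect roughly one addition overnight if salt is present and none if it is missing.

**Diagnose the sample.** Subtract the unmodified protein's mass.

| Nitriles reacted | Cysteine | Penicillamine |
|---|---|---|
| Neither | +127 Da | +127 Da |
| One | +231 Da | +259 Da |
| Both | +335 Da | +391 Da |

If the tag is unfinished, look at the NaCl and aminothiol concentrations before replacing reagents or waiting longer. Stalling halfway is typical below 100 mM aminothiol. Rates for aminothiols without a charged carboxylate are no guide, because those react more easily.

**Correct the preparation.**

1. If unmodified protein remains, check that its cysteine is well exposed. Reduce it, remove the reductant, and treat 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at 25 °C and pH 7.5.
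2. Transfer the conjugate to 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl.
3. **Supply 0.5 M aminothiol while holding NaCl at 300 mM.** This is the decisive step. The final mixture should also contain 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, at pH 7.5. Leave it for half an hour at 25 °C.
4. Repeat the mass measurement, and withhold low-salt buffer until both nitriles have reacted.
5. Take a new absorbance reading after buffer exchange. Increase the extinction coefficient by 6850 M⁻¹ cm⁻¹ per cysteine-derived tag or 5400 per penicillamine-derived tag, or you will overdose the metal.
6. Stop the titration near 0.6 lanthanoid ions per tag to avoid broadening and precipitation.

The recipe works on various proteins, but little is known about how their salt requirements differ. For a delicate protein, run time courses at several levels of salt and aminothiol.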